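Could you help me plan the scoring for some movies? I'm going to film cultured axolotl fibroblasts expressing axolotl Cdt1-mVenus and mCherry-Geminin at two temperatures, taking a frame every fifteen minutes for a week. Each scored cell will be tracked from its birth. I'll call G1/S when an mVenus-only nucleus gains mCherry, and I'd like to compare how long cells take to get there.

The usual rule calls any double-positive nucleus G1/S, which can mislead in snapshots because this reporter can show both colors again from G2/M through mitosis. Labs differ on that, so people scoring still images should check their reporter. Your tracks already distinguish the two windows, since a nucleus coming from the mVenus-only state is leaving G1, whereas a late double-positive comes from the mCherry-only state. You need no extra check. Use a consistent mCherry threshold, record the time from birth to its first crossing, and compare those times between temperatures.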